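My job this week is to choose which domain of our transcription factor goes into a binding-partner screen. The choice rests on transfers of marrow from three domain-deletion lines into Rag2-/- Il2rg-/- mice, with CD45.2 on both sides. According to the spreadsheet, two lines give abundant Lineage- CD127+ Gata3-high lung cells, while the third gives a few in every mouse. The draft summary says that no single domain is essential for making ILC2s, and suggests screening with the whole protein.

First I need to recount those cells with ST2 and CD25 both required, setting the gate against untransplanted hosts. This strain's lungs can hold immature ILC-like cells that are Gata3-high but lack both markers, and CD45.2 cannot tell me who supplied them. The third line's few cells could all be the host's, in which case we would be overlooking an essential domain. Finding them in every mouse does not help, since background could be just as regular.

Only some labs observe this population, and the evidence is descriptive, so I will test our colony. If the files lack the markers or controls, I will request a repeat with ungrafted hosts and wild-type recipients, conditioned and stained together. I want a nearly blank mature gate in the former and an obvious population in the latter. I will also check absolute counts and B or T cell engraftment.

Mature cells clearly above background would mean the third deletion still permits some development. If only marker-negative cells remain, I will have them sorted and genotyped, and leave the domain choice open meanwhile.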